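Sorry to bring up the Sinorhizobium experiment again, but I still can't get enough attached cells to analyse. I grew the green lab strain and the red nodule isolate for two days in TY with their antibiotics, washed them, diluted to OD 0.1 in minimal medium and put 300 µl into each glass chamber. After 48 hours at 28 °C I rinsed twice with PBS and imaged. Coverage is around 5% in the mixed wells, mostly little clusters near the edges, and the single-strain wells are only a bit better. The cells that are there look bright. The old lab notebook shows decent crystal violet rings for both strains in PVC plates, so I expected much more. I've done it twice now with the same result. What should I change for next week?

I'd change the surface first. Your notebook shows attachment to PVC at the air-liquid line, whereas you are imaging submerged glass, where Sinorhizobium often holds poorly. Try polymer-bottomed imaging chambers, and also stand PVC coverslips half submerged in medium so you can image the band at the meniscus.

Rinsing is the next suspect. Image a well before and after washing, and if the cells disappear, switch to gently exchanging half the volume with growth medium, never draining the well. On a confocal you can often skip rinsing altogether.

They may also need longer or a different medium. Check the notebook's recipe, including calcium, phosphate and vitamins, since many Sinorhizobium strains need biotin to grow well. If the wells are barely turbid at 48 hours, fix growth first.

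Next week, run glass, polymer and PVC with each strain alone and mixed, keeping OD 0.1 and 28 °C. Image separate sets at 48 and 96 hours, using a humid box and replacing half the medium at 48 hours. Alongside, repeat the PVC crystal violet assay with the labelled strains and their parents. Good rings throughout point to surface or rinsing, poor rings throughout point to the medium, and rings from only the parents implicate the labelled clones. If only the meniscus band works, use that as your assay.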